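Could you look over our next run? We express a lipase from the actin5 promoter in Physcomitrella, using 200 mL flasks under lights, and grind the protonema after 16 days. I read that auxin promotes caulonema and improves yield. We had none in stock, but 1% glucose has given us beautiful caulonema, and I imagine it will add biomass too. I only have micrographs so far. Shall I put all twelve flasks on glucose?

Pictures like yours arise because glucose, like auxin, triggers caulonema formation. Their effects on product are opposite, though. By day 16, glucose could cost you around nine-tenths of your lipase without adding useful biomass. Make sugar-free Knop your default and order 1-naphthaleneacetic acid. Give six flasks 10 µM and leave six untreated. Assay through day 16, then compare lipase per gram multiplied by harvested fresh weight. Evidence across proteins is thin, so if you want to check glucose, assign it three of the untreated flasks for the full period.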